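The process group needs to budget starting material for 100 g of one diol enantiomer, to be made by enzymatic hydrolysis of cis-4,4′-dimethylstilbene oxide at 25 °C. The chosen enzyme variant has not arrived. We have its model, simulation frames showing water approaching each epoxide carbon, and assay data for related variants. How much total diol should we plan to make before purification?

The amount is 100 g/f before losses, where f is the wanted enantiomer's fraction.

Each enantiomer forms through its own transition state. If bound poses interconvert rapidly, each rate is proportional to a pose's population multiplied by its rate constant. Counting reactive-looking frames assumes those constants are equal. Attached aryl groups can break that assumption through late clashes and ring alignment, so even unlimited sampling may favor the wrong product.

Multiplying the two factors cancels the pose's energy, leaving wanted/unwanted ≈ exp(ΔΔE/RT), where ΔΔE is the unwanted transition state's energy minus the wanted one's. Hence ee ≈ tanh(ΔΔE/2RT) and f = (1 + ee)/2.

To obtain ΔΔE, optimize both transition states in a capped, boundary-fixed pocket cluster of 300–350 atoms with B3LYP-D3(BJ)/6-31G(d,p). Combine zero-point and SMD (dielectric 4) corrections at that level with 6-311+G(2d,2p) single points.

The method's track record is short, so check related variants of both preferences first. A hypothetical gap of 7 ± 4 kJ/mol implies roughly 101–130 g. Budget toward the upper end, add purification losses, and measure ee before scaling up.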